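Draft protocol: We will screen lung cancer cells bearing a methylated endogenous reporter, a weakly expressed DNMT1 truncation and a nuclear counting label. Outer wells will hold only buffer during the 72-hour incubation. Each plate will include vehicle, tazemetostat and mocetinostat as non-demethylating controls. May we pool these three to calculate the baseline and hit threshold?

Comments: Edge evaporation is already handled by the buffer wells. Pooling, though, supposes that the sensitizing change touched nothing but its target, and interconnected systems seldom allow that. Extracting brain lipids also swells the tissue, probably exaggerating their contribution to MRI contrast. Here, shortening DNMT1 may also loosen histone-based repression. Two controls would then glow, inflating the threshold and hiding real hits.

Colorectal DNMT1 hypomorphs are primed despite their methylation, probably through lost scaffolding. EZH2, EED or class I HDAC inhibitors can induce tenfold or more without demethylation, far exceeding parental or UHRF1-hypomorphic responses. Your lung line needs checking.

1. Titrate each drug alone in mutant and parent for 72 hours, around 1 µM tazemetostat and 300 nM mocetinostat.
2. Calculate the baseline from vehicle only.
3. Bisulfite-sequence the promoter for responding controls and hits.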